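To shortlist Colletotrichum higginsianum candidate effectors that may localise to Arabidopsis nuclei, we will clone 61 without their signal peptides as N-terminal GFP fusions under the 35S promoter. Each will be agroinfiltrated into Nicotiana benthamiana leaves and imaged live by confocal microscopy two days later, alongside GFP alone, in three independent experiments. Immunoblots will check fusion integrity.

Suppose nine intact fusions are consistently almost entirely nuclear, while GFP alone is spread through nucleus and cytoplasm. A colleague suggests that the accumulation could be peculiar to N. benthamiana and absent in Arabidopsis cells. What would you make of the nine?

Let's ask what, besides the fungal sequence, could put the fluorescence in the nucleus. We start with the tag. GFP enters nuclei by diffusion, and small fusions can too, but diffusion leaves plenty in the cytoplasm, as our control shows. Almost entirely nuclear signal requires active import or retention, and the immunoblots tell us that we are watching intact fusions. The tag could mask an N-terminal organelle targeting sequence, but that would mostly cost us chloroplast or mitochondrial candidates and is unlikely to create nine strongly nuclear ones.

Then we have the handling. Agrobacterium and infiltration provoke some defence responses, mounting wounds the tissue, and 35S drives heavy expression. GFP alone goes through all of this and stays spread out, so the procedure is not driving proteins into nuclei generally. Overexpression would, if anything, tend to saturate import or binding sites and leave more cytoplasmic signal.

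That leaves the host. For our colleague to be right, accumulation would have to depend on a partner or modification present in N. benthamiana but missing in Arabidopsis, or Arabidopsis would have to hold the protein elsewhere. That could happen for an individual effector. However, importins, the Ran cycle and recognition of nuclear localisation signals are strongly conserved among flowering plants, as are common nuclear binding partners. Nothing here suggests a species difference large enough to overturn the set.

We should therefore shortlist all nine as good candidates for Arabidopsis nuclear localisation, expecting most or all to behave similarly there. Expressing the favourites in Arabidopsis is the natural follow-up, while delivery by the fungus during infection remains a separate question.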